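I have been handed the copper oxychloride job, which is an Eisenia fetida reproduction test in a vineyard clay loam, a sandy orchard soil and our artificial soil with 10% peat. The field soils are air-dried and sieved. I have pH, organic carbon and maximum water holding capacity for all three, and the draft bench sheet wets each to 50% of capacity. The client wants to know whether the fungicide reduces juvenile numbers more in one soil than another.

Those capacity figures come from soaking soil, draining it and weighing what stays, so they include water gripped in fine pores. Worms respond to how tightly water is held. Half of capacity suits artificial soil, but could leave my clay loam dry enough to suppress cocoons without any copper.

I therefore need equal suction. My target is whatever our artificial soil has at 55% of capacity, probably about pF 1.6 (−40 hPa).

I will pack triplicates as in the vessels, saturate them and measure water content from pF 0 to at least 2.5 with a suction table and pressure plate. From each fitted retention curve I will read the volumetric content θ at target. Water to add is dry mass × (θ × water density/dry bulk density − existing gravimetric content), counting the dosing solution.

I expect the field soils to need roughly 65–80% of capacity, and will document that departure. The target rests on few soils and is no proven optimum, so I will check that controls reproduce similarly.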